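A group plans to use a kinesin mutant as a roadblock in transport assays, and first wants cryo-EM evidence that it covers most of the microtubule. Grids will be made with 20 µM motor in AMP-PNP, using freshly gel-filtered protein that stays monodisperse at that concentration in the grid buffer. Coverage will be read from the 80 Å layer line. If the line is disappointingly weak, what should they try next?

Aggregation is the usual first suspect, but this protein stays monodisperse under the conditions used.

More relevant is that the evidence depends on arrangement, while the question concerns amount. Whenever a signal needs something beyond the event of interest, real events go unrecorded. Some phages reproduce in a bacterial strain without spreading well enough to form plaques, and the strain is mistaken for a non-host. Here the added hurdle is sitting still. Mobile heads could crowd the lattice yet diffract poorly, and a usable roadblock would be abandoned.

The layer line falls with disorder as well as with vacancy, so the next step is to reanalyse before adding more motor. Look for a shaggy coat in the micrographs. Sum segments in real space without selecting for decoration, and compare integrated density outside the wall with bare and saturated wild-type controls. Substantial density identifies a disordered coat, which passes the coverage test. Confirm by co-sedimentation in the same buffer and nucleotide, including a sample without microtubules.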